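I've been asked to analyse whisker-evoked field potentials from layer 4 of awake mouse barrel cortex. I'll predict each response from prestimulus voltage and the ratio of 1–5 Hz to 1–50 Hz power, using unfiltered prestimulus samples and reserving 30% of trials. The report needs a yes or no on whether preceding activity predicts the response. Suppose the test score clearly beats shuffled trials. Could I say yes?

The ratio gives me pause, because its limits were chosen for a different condition, anesthesia. A borrowed summary can drop information that matters in its new setting, and the model then scores too low. In awake barrel cortex, 1–5 Hz may miss about a third of the predictable variance, probably because waking states also differ at higher frequencies.

That would mislead me if I were estimating how predictable responses are, or interpreting a failure. But I only have to say whether any prediction is possible, and discarding information can't create a relationship on unseen trials. A better band might raise the score, and the answer would still be yes.

I'll keep 1–5 Hz, run the planned comparison with shuffled trials and, if it comes out as supposed, report that prestimulus activity predicts the response.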